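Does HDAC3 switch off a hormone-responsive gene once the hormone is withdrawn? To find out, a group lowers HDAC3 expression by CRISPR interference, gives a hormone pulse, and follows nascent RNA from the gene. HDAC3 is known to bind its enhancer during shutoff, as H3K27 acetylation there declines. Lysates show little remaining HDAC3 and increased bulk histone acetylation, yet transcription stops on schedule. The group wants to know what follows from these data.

Begin with how each signal arises. A lysate reports the cell's whole enzyme pool, whereas shutoff depends on events at one enhancer. In a simple binding model, the occupied fraction is C/(C + K), where C is free enzyme concentration and K is the dissociation constant. If C starts far above K, most of the enzyme can disappear with little loss of occupancy.

Arrival rate also scales with C, so a depleted pool fills the site later. Because each bound enzyme acts repeatedly, even late binding can remove the mark. Normal shutoff thus fits both an unnecessary enzyme and a sufficient remnant. Separating them requires following occupancy and activity at the enhancer over time.

1. Harvest before hormone, at withdrawal, and through the end of shutoff, taking chromatin, protein, and RNA from the same material. Choose times from identically handled cells carrying a non-targeting guide, and confirm comparable induction.

2. Immunoprecipitate chromatin for HDAC3, H3K27ac, total H3, and IgG, keeping antibodies constant. Amplify the enhancer and a distant control locus.

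3. Remove background by defining S(t) as target percent input minus IgG percent input. Compare with unstimulated cells to identify recruitment.

4. Since S is roughly occupancy multiplied by a shared recovery efficiency, that efficiency cancels in the residual occupancy, R(t) = S_knockdown(t)/S_control(t). Calculate it only where the control clearly exceeds background.

5. Divide H3K27ac by H3, so nucleosome loss cannot mimic deacetylation.

Near-background HDAC3 with persistently high acetylation supports dispensability for shutoff, though other outcomes need their own assessment. Late binding with falling acetylation suggests residual activity. In that case, or without local data, report unchanged shutoff at the depletion achieved and an unresolved requirement. Repeat these measurements with a degron, knockout, or catalytic inhibitor.

The model is illustrative, and experimental support comes from one engineered break site. Neither supplies a depletion threshold for this enhancer.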